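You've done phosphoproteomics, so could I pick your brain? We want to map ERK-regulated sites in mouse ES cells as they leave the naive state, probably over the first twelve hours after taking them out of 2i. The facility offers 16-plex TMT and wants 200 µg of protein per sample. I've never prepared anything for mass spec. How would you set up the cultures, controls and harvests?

I would compare 2i withdrawal with and without continued MEK inhibition, since removing 2i also reactivates GSK3.

1. Fill the plex with three independent replicates of five conditions: 2i, then 1 and 12 hours in N2B27 with either DMSO or 1 µM PD0325901. Use the last channel for a pool. The early point favours direct targets, while the late one includes changes in cell state. If direct targets matter most, use 20 minutes and 4 hours.
2. Start with one 10 cm dish per sample, about 70% confluent at harvest, which should comfortably exceed 200 µg. Keep washes and LIF handling identical between arms.
3. Pilot the time course, checking protein yield and blotting for pERK. Give all dishes fresh 2i two hours before time zero, since CHIR99021 can bring pERK back from about eight hours after feeding. This may not hold in every culture, so check that your 2i baseline and 12-hour PD0325901 control are both suppressed.
4. Harvest one dish at a time, without trypsin. Rinse quickly with ice-cold PBS to remove medium albumin, then lyse on the dish. Agree the buffer with the facility, typically 8 M urea in 50 mM TEAB with protease and phosphatase inhibitors. Don't heat urea, and avoid Tris, which competes for TMT.
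5. Sonicate, clarify, measure by BCA and freeze at minus 80°C, keeping some for blots.

Ask for total proteome measurements before phosphopeptide enrichment, so you can distinguish phosphorylation from abundance changes. Colonies in 2i detach easily, so use laminin if you lose them during pilot washes.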